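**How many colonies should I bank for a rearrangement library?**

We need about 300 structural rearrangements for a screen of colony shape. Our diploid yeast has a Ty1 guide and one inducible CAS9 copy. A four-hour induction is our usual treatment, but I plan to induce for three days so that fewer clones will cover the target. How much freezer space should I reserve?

**Best answer:** Survivors of days of cutting carry about as many alterations as pulsed cells, roughly three each, excluding aneuploidy. Most have lost CAS9, probably through the cutting itself, so they are altered but have stopped accumulating changes.

About half the alterations are structural, so reserve space for 300 ÷ (3 × 0.5) = 200 clones under either schedule, and more if you need 300 distinct events. Keep your pulse, since three days would cut survival about a thousandfold. These yields are thinly supported, so sequence a few clones before fixing the library size.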